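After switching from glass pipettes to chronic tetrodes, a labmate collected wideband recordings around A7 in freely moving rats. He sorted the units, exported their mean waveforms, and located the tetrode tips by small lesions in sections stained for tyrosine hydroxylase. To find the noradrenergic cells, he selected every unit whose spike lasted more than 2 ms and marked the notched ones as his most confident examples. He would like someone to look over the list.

The phases of an ordinary biphasic spike lengthen together, whereas a noradrenergic-type spike has a trough that lags out of proportion to its first phase. His 2 ms rule can therefore admit slow ordinary cells and miss good candidates. Notches will not repair the list, because many candidates have none.

He should filter all recordings at 0.3–3 kHz, average each unit on its largest channel, and flip the main peak upward. Using one onset rule, he should time the baseline crossing after that peak (D2) and the subsequent trough (D3). On a plot of D3 against D2, ordinary units should hug a line, with D3/D2 near 1.5. Candidates sit above it, at ratios exceeding roughly 1.7.

That number rests on limited glass-electrode evidence and needs recalibrating for tetrodes. With firing behavior hidden, he should set the boundary at the gap in his ratio histogram, or leave the units unclassified if none appears. Only candidates recorded among tyrosine hydroxylase-positive neurons should then be called putative noradrenergic, since other cell types can also have late troughs.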